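# Measuring dynein after cholesterol extraction from late phagosomes

When you extract cholesterol from purified late phagosomes, you might expect dynein to leave with its recruiter, Rab7. Instead, methyl-β-cyclodextrin (MβCD) removes about half the Rab7 and flotillin, while dynein stays bound and becomes less clustered. Normalizing dynein to Rab7 therefore suggests a false doubling.

Transport falls too. Fewer phagosomes move as the dose rises, and their stalls in an optical trap shorten. Dynein shows no detectable loss, although small losses are not excluded.

This holds for isolated late bead phagosomes treated with 10–30 mM MβCD for 15 minutes at 22°C. Retention is known in mouse macrophage phagosomes, while the transport effect may be known only in *Dictyostelium*. Whether either extends to intact cells, longer treatments, other organelles or other motors isn't established. Results also differ between labs, so check the effect in your own system.

One guess is that dynein holds on through a Rab7-independent attachment on its light intermediate chain. Alternatively, the remaining Rab7 may be enough to hold it, in which case fuller Rab7 removal could release it. These steps apply either way.

1. **Start by measuring motor and recruiter separately.** Blot equal numbers of mock-treated and MβCD-treated phagosomes for dynein and Rab7 across independent preparations. Image both proteins on individual phagosomes, and use the same material for motility. The measurement is working if blots and imaging agree on which proteins fall.

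2. **To check for direct motor inhibition, start with dynein-coated beads treated in parallel.** Unchanged speed and motile fraction tell you that the control is working and the treatment spares the motor's basic movement. Beads do not test membrane adaptors.

3. **Use lipophosphoglycan (LPG) to separate dynein dispersal from cholesterol and Rab7 loss.** MβCD alone cannot separate them. Treat a parallel sample with 4.2 μM purified *Leishmania donovani* LPG for 15 minutes at 22°C. Like MβCD, LPG makes dynein more uniform, reduces the motile fraction and shortens stalls, but it preserves cholesterol, Rab7 and dynein staining. Transport can therefore fall without Rab7 loss, although altered adaptors or membrane mechanics could be responsible rather than dispersal itself.

Let your own measurements decide. If dynein falls along with Rab7, keep the usual reading and treat motor loss as a possible cause of reduced transport. If Rab7 falls and dynein does not, report dynein per phagosome rather than per Rab7, and examine its arrangement and activity.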